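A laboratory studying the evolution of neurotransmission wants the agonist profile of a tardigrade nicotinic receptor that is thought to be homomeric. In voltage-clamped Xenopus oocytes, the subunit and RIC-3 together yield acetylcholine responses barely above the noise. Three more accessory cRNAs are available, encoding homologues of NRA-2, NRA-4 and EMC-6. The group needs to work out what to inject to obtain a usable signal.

Peak current is I = N × P × i, where N counts functional surface receptors, P is their open probability and i is the single-channel current. Assembly helpers act mainly on N.

Write I(S) for the current when a set S of helpers is added to receptor plus RIC-3. A silent pool excludes its member A only if I(pool) ≥ I(A), meaning that extra helpers never do harm.

Nothing guarantees this. N depends on translation, folding, assembly and export. Extra RNA may compete for translation, and an overexpressed, incomplete set of helpers may disrupt assembly. Thus I(A, B) can fall below both I(A) and I(B), even for supposed partners such as NRA-2 and NRA-4.

It follows that each single addition must be measured. Use 12.5 ng of each cRNA in 50 nL, and compare 12 to 15 oocytes per group with baseline on the same days, through at least day three. Confirm the best helper, A, in another batch. Accept a second, B, only if I(A, B) > I(A).

Support comes chiefly from one nematode receptor, and the mechanism is unsettled. Equalizing total RNA with an unrelated cRNA lets you distinguish interference from overload.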